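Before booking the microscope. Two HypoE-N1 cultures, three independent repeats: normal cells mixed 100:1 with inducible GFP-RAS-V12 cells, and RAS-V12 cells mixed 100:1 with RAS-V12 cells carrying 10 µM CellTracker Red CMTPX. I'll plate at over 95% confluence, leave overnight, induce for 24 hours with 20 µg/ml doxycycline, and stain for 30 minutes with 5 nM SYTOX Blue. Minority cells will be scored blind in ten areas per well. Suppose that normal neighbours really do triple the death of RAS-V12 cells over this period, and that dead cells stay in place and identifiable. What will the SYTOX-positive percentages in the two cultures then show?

I associate this kind of competition assay with epithelial sheets, where it relies on close contact between neighbours and on counting losers before they disappear. HypoE-N1 cells are neural and needn't form such a sheet, but near-confluent plating supplies contact, and I'm given both a real tripling and dead cells that remain identifiable. The properties I need are therefore there.

I next wonder about CMTPX, since only the control minority carries it and any toxicity would shrink the ratio. Taking an illustrative 5% baseline against 15% with normal neighbours, the dye would have to add 2.5 percentage points of death to reduce the ratio to two, and ten to erase it. But 10 µM is an ordinary loading concentration, generally well tolerated over a couple of days, so I see no reason to expect the effect to be masked.

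I also notice that 5 nM SYTOX Blue is low. It could give dim nuclei, but the dye brightens strongly on binding DNA, and missing a similar fraction of dead cells in both cultures would preserve the ratio. Both scored populations also share GFP-RAS-V12 and the same doxycycline exposure.

I expect the SYTOX-positive percentage among RAS-V12 cells surrounded by normal cells to be about three times that among the red-labelled RAS-V12 cells surrounded by their own kind. The absolute values depend on baseline death, so 15% versus 5% is only an example. I'd book the microscope.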